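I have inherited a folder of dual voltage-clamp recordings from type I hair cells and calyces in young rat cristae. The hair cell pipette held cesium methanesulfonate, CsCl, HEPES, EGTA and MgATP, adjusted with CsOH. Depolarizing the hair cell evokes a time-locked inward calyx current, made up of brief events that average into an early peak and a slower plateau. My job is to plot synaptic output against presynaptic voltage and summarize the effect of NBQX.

Could the stimulating electrode be producing this response itself? That happens when a K+-filled pipette loses its seal and positive commands push K+ onto the calyx, imitating fast and slow transmission. But this internal is cesium-based, down to the base used to set its pH. There is no K+ to eject, so I have no reason to screen the calyx waveforms for that artifact.

I will do the ordinary analysis. After routine checks of leak and access stability, I will correct voltages for junction potential and series resistance. Then I will subtract each calyx sweep's prestimulus baseline, integrate the current over the step, and average repeats at each voltage. Plotting that charge against hair cell voltage gives the transfer curve.

For NBQX, I will use matching voltages and windows within each pair and calculate the blocked fraction as 1 − Qdrug/Qcontrol, treating pairs as the replicates. I can report the responses as synaptic, noting that cesium suppresses normal K+ efflux, so they say little about physiological cleft K+ accumulation.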